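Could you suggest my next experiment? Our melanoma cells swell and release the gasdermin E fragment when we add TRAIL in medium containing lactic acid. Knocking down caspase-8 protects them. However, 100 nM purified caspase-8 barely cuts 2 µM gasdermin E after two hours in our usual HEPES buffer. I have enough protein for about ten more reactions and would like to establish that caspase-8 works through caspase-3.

Spend that protein on pH, because lactic acid may have acidified your cells. Caspase-8 cleaves gasdermin E poorly near pH 7.4 but considerably better at 6.5, and it seems to bypass caspase-3 in acidified cells. The evidence is thin, so check it yourself.

Repeat your reaction in MES/HEPES buffer at pH 7.4, 7.0 and 6.5, with and without enzyme. At 6.5, confirm that a caspase inhibitor and the D270A mutation each abolish cleavage. Then measure intracellular pH during treatment and deplete caspase-3 separately. Both enzymes cut at Asp270, so fragment size cannot identify the culprit.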